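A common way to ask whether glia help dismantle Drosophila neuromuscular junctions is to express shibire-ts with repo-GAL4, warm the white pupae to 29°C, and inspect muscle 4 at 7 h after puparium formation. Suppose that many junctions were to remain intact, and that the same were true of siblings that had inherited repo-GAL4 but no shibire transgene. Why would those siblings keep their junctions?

Under these conditions, a single copy of repo-GAL4 leaves half or more of the junctions undismantled without any shibire. Nobody knows why. The stock might disturb dismantling itself, or its pupae might develop slowly and so have younger-looking junctions, but neither idea has been tested.

The consequence is the same in both cases. Pupae carrying only UAS-shibire-ts look nearly normal, so using them as the sole reference assigns the driver's arrest to shibire. This can make up most of the apparent effect.

Begin with three simultaneous crosses: driver to UAS-shibire-ts, driver to the background strain, and UAS-shibire-ts to that same strain. Rear at 18°C, transfer white pupae to 29°C, and score several animals of each genotype blind at 7 h. Clearly greater arrest in the driver control than in the UAS control reveals the problem, though not its origin. If shibire raises a high baseline to 100%, glia may contribute, but the ceiling conceals how much.

Report both controls, and attribute to shibire only the arrest that exceeds the driver-only level.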